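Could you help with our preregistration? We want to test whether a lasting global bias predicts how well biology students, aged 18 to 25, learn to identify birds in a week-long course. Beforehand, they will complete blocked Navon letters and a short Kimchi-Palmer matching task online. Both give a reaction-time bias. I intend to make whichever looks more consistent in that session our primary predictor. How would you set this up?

What stands out is that one session would choose a predictor meant to last a week. Your rule will probably select Navon, whose uncorrected split-half is roughly 0.7, against roughly 0.4 for single-match bias. Across a week, though, Navon retests at about 0.4 and single-match bias at about 0.7. You would be discarding the more repeatable score. I suggest this plan.

1. Choose the predictor now, on retest reliability. Report split-half, but set no cutoff, since halving a short task tends to understate its reliability.
2. Randomly interleave 32 trials having just one matching option with 32 offering a local and a global match. Present the reference for 250 ms, leave a 250 ms blank, and display the options until response.
3. On single-match trials, calculate median correct local time minus median correct global time. On free choices, average +1 for global and -1 for local.
4. Word the hypothesis in terms of matching bias, which has little or no positive relationship with Navon bias.

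Register single-match bias as primary and preference, which also repeats well, as secondary.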